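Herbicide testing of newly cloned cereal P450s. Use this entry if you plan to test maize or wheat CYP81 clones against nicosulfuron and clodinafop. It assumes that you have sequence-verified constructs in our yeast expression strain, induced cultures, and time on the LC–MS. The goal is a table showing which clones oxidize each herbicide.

One assay for both compounds can lose active clones. Nicosulfuron can give product in microsomes but none detectable in culture medium. With certain wheat CYP81s, clodinafop can give a little product in cultures but none detectable in microsomes. The causes are unsettled, and the patterns may shift with medium or dose.

1. Prepare microsomes first for nicosulfuron, because they reveal activity that cultures miss.
2. Set up empty-vector and no-NADPH controls, plus a known active enzyme for each herbicide where available. Use CYP81A9 for nicosulfuron. A format is validated when that enzyme gives clear product and the negative controls do not. Success with one herbicide cannot validate another.
3. Mix 250 µg microsomal protein with 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5. Add NADPH to 1 mM to supply electrons, and incubate at 28 °C for 20 minutes, or up to 120.
4. Stop the reaction with one volume of acetonitrile:hydrochloric acid (99:1) and analyze 5 µL by LC–MS. In positive mode, nicosulfuron is at m/z 411, and the added oxygen puts its product at 427.
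5. If microsomes are negative and unvalidated for that herbicide, feed whole cells, even when expression is confirmed. Incubate 1 mL of induced culture with 25 µM herbicide for 24 hours at 30 °C. Compare its supernatant with an empty-vector culture's to exclude background conversion.
6. Compare specific activities only in microsomes, since feeding shows only turnover. Active preparations can lack the carbon monoxide peak at 450 nm. If yours does, quantify a unique tryptic peptide against an isotope-labeled standard, which also counts inactive protein.
7. Enter negatives from a validated format as below its detection limit. If neither format is validated and both are blank, check substrate stability and cell extracts for lost substrate or retained product. Only then enter "no activity detected under these conditions."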